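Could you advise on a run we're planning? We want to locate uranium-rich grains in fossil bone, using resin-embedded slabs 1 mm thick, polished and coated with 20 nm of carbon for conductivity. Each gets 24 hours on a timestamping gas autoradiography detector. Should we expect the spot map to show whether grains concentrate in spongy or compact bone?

A thick covering could absorb the alphas, but your carbon coat is far too thin to matter. My concern is that a spot's appearance would be its only identification, which lets unrelated things of similar form be counted. Histologists meet this in bone grafts, where round spaces, probably leftover implant gel, get mistaken for fat cells.

In sections thicker than about 100 µm, air pockets can imitate weak grains, probably by accumulating and releasing charge. I suspect that spongy bone will hold more pockets, so it may look falsely enriched.

Don't rely on spectra or on moving the slab, since pockets can pass both tests. Plot each spot's counts hour by hour. True grains stay steady, pockets usually strengthen over 4–10 hours and then hold, and dust or electronic spots weaken. Thin below 100 µm if you can, and compare the two regions using only the steady spots.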